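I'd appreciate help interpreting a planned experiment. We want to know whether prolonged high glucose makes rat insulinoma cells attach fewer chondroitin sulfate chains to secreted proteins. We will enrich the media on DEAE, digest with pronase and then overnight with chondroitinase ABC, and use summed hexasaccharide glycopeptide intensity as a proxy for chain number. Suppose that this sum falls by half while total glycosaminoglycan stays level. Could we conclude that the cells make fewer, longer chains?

You could not yet, because incomplete digestion could give the same pattern. DEAE also retains nucleic acids, which can inhibit the lyase, and rat insulinoma preparations can end up mainly as octasaccharides. Those chains would vanish from your count. Whether glucose changes the nucleic acid load in your media is unknown.

Process both groups this way before adding lyase. Mix 20 µg of glycosaminoglycan with 20 mU benzonase in 50 mM Tris-HCl at pH 8.0, plus 1 mM CaCl2 and 2 mM MgCl2. After 2 hours at 37 °C, heat-inactivate and spin for 2 minutes at 500 × g. Wash the supernatant with water three times, each for 5 minutes at 5000 × g. The usual 10 kDa filter could lose short chains, so try a smaller cutoff for your question.

Then count remnants from six to fourteen sugars, with sulfation and sialylation, and compare totals by size. If the missing signal turns up in longer remnants, troubleshoot the digestion. Pursue fewer chains only if the drop persists in cleaned, comparably digested samples.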